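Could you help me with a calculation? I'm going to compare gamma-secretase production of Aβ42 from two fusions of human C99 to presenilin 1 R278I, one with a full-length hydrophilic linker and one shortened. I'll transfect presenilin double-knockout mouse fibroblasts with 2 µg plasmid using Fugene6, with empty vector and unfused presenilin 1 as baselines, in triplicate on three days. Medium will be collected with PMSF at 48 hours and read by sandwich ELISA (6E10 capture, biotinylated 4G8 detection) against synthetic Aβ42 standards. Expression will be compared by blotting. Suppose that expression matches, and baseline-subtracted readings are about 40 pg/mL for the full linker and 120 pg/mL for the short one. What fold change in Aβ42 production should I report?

The arithmetic is 120 divided by 40, but I want to trace what ends up in those numbers. The fusion is made, some of it assembles into gamma-secretase, and its C99 is cut and trimmed. That gives a mixture of peptides, potentially including Aβ38, 40, 42 and 43. R278I impairs trimming and favours Aβ43, so I can't assume that Aβ42 dominates. Some longer products stay in the membrane, while alpha-secretase cleavage diverts other molecules into fragments that this sandwich won't detect.

Could degradation of the shortened fusion supply the extra signal? A fragment would have to retain both epitopes, escape the cell and contribute about 80 pg/mL. Most degradation destroys such fragments or leaves them membrane-bound, and matched blots give me no reason to suspect gross instability. I think this is an unlikely explanation, and a gamma-secretase inhibitor would check it.

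The peptides that reach the medium then meet the antibodies. The 6E10 antibody binds near the N-terminus, and 4G8 binds around residues 17 to 24. Neither recognises the C-terminus that defines Aβ42, so Aβ38, 40, 42 and 43 all register. Using Aβ42 standards only sets the units, and baseline subtraction cannot remove other peptides made from the fusion. This matters greatly because Aβ42 is probably a minority of the signal, and linker length could change its share. If that share fell from 15% to 5%, for example, both samples would contain 6 pg/mL.

I wouldn't report any fold change in Aβ42 from these data. I would report about threefold more total secreted Aβ immunoreactivity with the short linker, expressed in Aβ42-standard equivalents. To get the intended number, I'd reassay with an Aβ42 end-specific antibody checked for cross-reactivity with Aβ43, and measure Aβ40 and Aβ43 alongside it.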